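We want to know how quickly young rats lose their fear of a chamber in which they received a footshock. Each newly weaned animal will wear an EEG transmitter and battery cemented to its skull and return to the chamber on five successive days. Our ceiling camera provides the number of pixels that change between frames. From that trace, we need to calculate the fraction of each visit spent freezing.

Start with what produces a motionless frame. The rat may be freezing, resting normally, or resting with its load supported by the chamber. As fractions of a visit, these give

immobility = F + R + L.

Immobility approximates freezing, F, only when R and L are small. Otherwise, continued resting can conceal fading fear.

Could an observer subtract L? A rat can also freeze with its transmitter propped, so both states produce the same picture. With clear freezing C and ambiguous propped time A, the most we can say is

C ≤ F ≤ C + A.

Keeping every bout overestimates F, dropping them underestimates it, and adding observers leaves the interval just as wide.

Thus A must be made small beforehand. Take visit-length side views of habituated, unshocked pups with and without transmitters. Reduce or support the load until propping disappears and any added immobility lies within daily variation. Then check your conclusions at both bounds. If A remains large, obtain freezing from separate, unequipped rats on the same schedule.

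The evidence is qualitative and comes from mice, so your pilot must establish whether pups are affected.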